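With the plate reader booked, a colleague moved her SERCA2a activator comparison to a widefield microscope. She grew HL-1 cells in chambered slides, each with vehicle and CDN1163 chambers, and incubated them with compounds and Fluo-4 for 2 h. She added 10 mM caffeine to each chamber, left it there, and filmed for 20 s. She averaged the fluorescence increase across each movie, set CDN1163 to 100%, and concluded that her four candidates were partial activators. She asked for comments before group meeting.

Separate the height of each response from its decay, and score the height against vehicle. A movie average blends the two. In sustained caffeine, RyR2 stays open, so height reflects stored calcium while decay mainly reflects the Na⁺/Ca²⁺ exchanger. CDN1163 increases height, but at high doses can also push half-decay from several seconds toward a minute. Other activators can load the store without this delay. A lingering signal inflates the average and may lift the peak too, so the label "partial" is not yet justified.

She should repeat the work as follows.

1. Film the highest CDN1163 dose first to choose a duration, allowing two to three minutes. The slowing is known from limited conditions, so she needs to see its size on her microscope.
2. Collect 10 s of baseline and take frames no more than 2 s apart. Keep caffeine present and do not pace, because SERCA contributes to decay after washout and in paced beats.
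3. Calculate ΔF = peak − baseline for each chamber, then 100 × ΔF / mean vehicle ΔF on that slide. Rising amplitude across CDN1163 doses serves only to confirm responsive cells.
4. Measure the time from peak to baseline + ΔF/2 in every chamber. If the movie stops too soon, give a lower bound.
5. Graph amplitude and half-decay by dose, marking strong slowing as confounded. She can start at twice the vehicle time, but this limit is unvalidated and should reflect her replicate spread.
6. Order the candidates by maximal amplitude and EC₅₀ at unmarked doses. Curves without a plateau get no EC₅₀, and bell-shaped ones are reported apart.
7. Test hits for thapsigargin-sensitive activity in an NADH-coupled ATPase assay on cardiac microsomes, where potency and order may differ.

At the meeting, she should describe any long tails as slowed clearance. Decay alone cannot establish exchanger inhibition.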